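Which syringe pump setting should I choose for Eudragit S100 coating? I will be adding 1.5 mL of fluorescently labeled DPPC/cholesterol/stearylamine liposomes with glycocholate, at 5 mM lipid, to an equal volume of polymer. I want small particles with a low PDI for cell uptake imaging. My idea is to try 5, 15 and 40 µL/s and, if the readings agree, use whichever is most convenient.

Those three settings will look alike because they are all slow. Your liposomes come out smaller and more uniform at about 250 µL/s, a benefit that your comparison would miss. Assess it by size and PDI, as zeta potential won't show it.

If aggregation survives fast addition, dilute the liposomes and then try both less and more S100. Too little causes clumps, but more isn't automatically better.

Start with 2.5 mg/mL S100 in 100 mM phosphate, pH 8, stirred at 1000 rpm on ice. Inject your 1.5 mL in six seconds and stir for half an hour.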